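Dear colleague,

A quick look at a neat tracer injection in the mouse cerebellum would persuade you that every labelled pathway starts there. Yet tracer can reach neighbouring neurons, probably by running along a fibre bundle, and label their targets too. This can recur in every animal, so repetition gives no protection.

Clean images also deceive people who follow a fungal regulatory protein by its fluorescent tag. The nuclei remain bright while the protein is broken down, because the tag resists digestion. In each case the label shows up without the thing it supposedly represents, and it takes a different measurement to tell. That brings me to your proposal.

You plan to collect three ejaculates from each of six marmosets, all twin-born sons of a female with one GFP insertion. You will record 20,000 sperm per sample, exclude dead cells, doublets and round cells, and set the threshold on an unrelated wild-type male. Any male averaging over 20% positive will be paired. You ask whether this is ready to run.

Your green sperm are like those labelled pathways, and the male's own genome is the presumed injection site. The overlooked neighbour is his twin, whose blood stem cells he acquired before birth. Their immune descendants might leave GFP on his sperm, where it could linger as it does in the fungus, although nobody has established this. Neither tidy gates nor three ejaculates would reveal whose protein it was, and you might commit a female to a non-carrier.

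Please revise the plan. A non-transgenic male with a carrier twin can exceed your threshold with no detectable transgene in his sperm DNA, and too little is known to set a safer cutoff. Run PCR on sperm and on skin fibroblasts that you have frozen, thawed and grown for at least five more days to deplete blood cells. Check the depletion on cultures from females with male twins, which should lack the Y-linked gene SRY. Include a host-gene control, and pair a male only when both his samples contain the transgene.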